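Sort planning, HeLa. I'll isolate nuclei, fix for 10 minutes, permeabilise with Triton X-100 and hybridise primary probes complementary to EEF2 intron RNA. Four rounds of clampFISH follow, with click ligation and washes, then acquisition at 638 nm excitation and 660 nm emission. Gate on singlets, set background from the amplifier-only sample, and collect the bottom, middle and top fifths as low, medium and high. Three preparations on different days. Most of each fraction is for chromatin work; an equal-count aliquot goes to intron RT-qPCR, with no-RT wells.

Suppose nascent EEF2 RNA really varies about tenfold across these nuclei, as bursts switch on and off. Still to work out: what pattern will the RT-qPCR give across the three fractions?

Expect EEF2 intron RNA to rise in order from low to medium to high, with the high fraction probably several times the low. As a rough guide, that means a gap of two to three cycles, with the earliest Cq in the high fraction and the no-RT wells much later or blank.

Introns are spliced out and degraded quickly, so both the FISH signal and the RT-qPCR report recent transcription from the same pool of RNA.

Could brightness mostly reflect stray probe or uneven amplification? That variation would have to rival a tenfold real range to scramble the order. EEF2 is strongly transcribed, many probes bind each transcript and so average out amplification differences, and washing after ligation removes loosely bound probe. The amplifier-only sample shows the amplifier background, and discarding the second and fourth fifths keeps the gates well apart. Remaining noise will misplace some nuclei and narrow the measured spread, but should leave the ranking intact.

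Sort as planned, and express each fraction relative to the low fraction from the same day.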